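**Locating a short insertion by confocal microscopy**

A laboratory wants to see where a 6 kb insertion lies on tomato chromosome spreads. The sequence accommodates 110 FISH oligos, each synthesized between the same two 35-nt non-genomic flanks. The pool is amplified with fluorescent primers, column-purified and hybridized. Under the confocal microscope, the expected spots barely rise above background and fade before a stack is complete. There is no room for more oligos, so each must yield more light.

A PCR-made probe offers four different flank sequences, two on each strand, and both strands bind the denatured chromosome. Every flank can recruit a labelled secondary oligo. With dyes at both ends of each secondary, the maximum number of dyes per strand is 1 + 2 × (flanks occupied). The intuitive order of two secondaries fills half the sites and averages three dyes, whereas four allow five. Complementary secondaries can pair in solution, but this does not cancel the benefit.

Remove from each flank sequence the 2 nt adjoining the genomic segment. Order the two resulting 33-mers and both reverse complements, carrying the primers' fluorophore at each end, and premix them at 10 µM. Combine about 1 µL each of premix and double-stranded probe with formamide, SSC and dextran sulfate mix to make 18–20 µL. Denature together, apply to the denatured slide, hybridize overnight at 37°C and wash normally.

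These dye counts are ceilings, and experience across species is limited. Confirm the gain by imaging zero, two and four secondaries with unchanged laser and detector settings.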